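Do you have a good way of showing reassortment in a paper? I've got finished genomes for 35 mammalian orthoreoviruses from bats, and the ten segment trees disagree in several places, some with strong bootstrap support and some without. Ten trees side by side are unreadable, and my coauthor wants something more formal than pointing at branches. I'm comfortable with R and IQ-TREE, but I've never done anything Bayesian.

I'd show one tree beside a segment constellation heatmap, backed by approximately unbiased (AU) topology tests in IQ-TREE. You don't need anything Bayesian.

- For the figure, use a well-resolved segment tree, such as L1, with ten columns coloured by each isolate's lineage in each segment. You can draw it with ggtree and gheatmap. Define lineages by supported clades and a stated distance cutoff, leaving uncertain assignments grey. Reassortants then stand out as mixed rows.
- For the test, put all ten ML trees in one file and evaluate them against each alignment with `-z trees.nwk -n 0 -zb 10000 -au`, using that segment's model. Correct for multiple comparisons and emphasise reciprocal rejections.
- To test a particular event, compare the unconstrained tree with one constrained (`-g`) to keep the suspect isolate with its usual relatives. Whole-tree tests only show that conflict exists somewhere.

Only interpret conflicts supported in both trees, with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80. Screen for within-segment recombination with RDP or GARD, and check that apparent reassortants aren't mixed infections by looking for minor variants in their reads.

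A tanglegram from phytools::cophylo makes a good second panel for your clearest event, with all ten trees in the supplement. CoalRe in BEAST 2 is only worth learning if you want reassortment rates or dates and have temporal signal.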